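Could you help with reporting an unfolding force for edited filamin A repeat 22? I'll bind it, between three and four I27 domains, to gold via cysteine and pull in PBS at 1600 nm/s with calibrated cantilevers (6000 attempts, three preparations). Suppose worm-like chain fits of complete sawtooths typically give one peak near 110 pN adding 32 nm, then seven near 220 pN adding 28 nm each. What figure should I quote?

I first need to know whether the low peak belongs to filamin, since I27 is also an immunoglobulin-like domain and the increments differ by only 4 nm. Misassignment would require an I27 to unfold regularly at half its usual force while releasing extra length. Yet the seven peaks near 220 pN and 28 nm match I27 and account for every copy in the construct. The remaining 32 nm suits a filamin repeat of roughly 95 to 100 residues. Its coming first also makes sense, because all domains bear the same tension and the weakest usually yields first, wherever it sits.

Next I ask which molecules never reach the final number. The tip picks up chains at random positions, so keeping complete sawtooths discards most attempts, but that selection depends on attachment and has little to do with filamin's strength. Repeats that were already unfolded, or that gave way below the noise, would leave seven I27 peaks with no extra event. Those would have to be common to distort the result, and the typical complete trace here contains the filamin peak.

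Finally, I consider whether that first peak could be protein peeling off the gold. Adhesion would give scattered lengths, so it is a poor explanation for a recurring 32 nm increment.

I would quote about 110 pN for edited filamin A repeat 22 at 1600 nm/s in PBS, with a contour length increment of 32 nm. I would add the spread, the number of accepted traces and the cantilever stiffness, since force depends on loading rate, and report the 220 pN I27 peaks separately as the internal reference.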